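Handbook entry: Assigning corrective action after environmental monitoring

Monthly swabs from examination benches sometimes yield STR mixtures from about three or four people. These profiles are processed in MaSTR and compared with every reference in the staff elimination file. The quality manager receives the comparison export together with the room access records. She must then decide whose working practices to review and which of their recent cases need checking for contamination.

The review list depends on who actually contributed, so settle that first.

1. Screen staff using the Overall likelihood ratio (LR), even though it has been labelled "sub-sub-source". Confirm that your version multiplies locus LRs within each contributor position, adds the products and divides by the number of positions. This tests presence while requiring a consistent position.
2. Do not shortlist from the Simple ("sub-source") LR, which loses track of position. With one surplus contributor, it could put much of the workforce above 1 and trigger needless case reviews. Uninvolved people's Overall LRs should remain below or around 1.
3. Run each plausible count, because undercounting can hide a real minor donor. Flag names whose status changes.
4. Compare many simulated non-contributors under each model, since evidence for the inflation is sparse and does not cover relatives. No more than about one in a hundred should reach 100.
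5. Prioritise reviews using Overall LRs that are well above 1 and repeat within about tenfold, alongside access records. Values near 1 give no reason to single anyone out.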